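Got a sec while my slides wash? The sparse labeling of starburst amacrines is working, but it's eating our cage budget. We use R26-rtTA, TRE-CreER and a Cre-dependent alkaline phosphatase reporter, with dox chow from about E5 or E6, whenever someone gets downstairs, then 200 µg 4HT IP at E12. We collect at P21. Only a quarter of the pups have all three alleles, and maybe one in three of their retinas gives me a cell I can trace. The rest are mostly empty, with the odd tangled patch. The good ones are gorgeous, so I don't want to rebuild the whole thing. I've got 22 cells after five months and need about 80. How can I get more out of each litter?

Start the dox earlier, at E3, scheduled from the plug date. An idle TRE promoter can lose inducibility in the early embryo, probably through silencing, and more 4HT won't rescue it. E5 or E6 is borderline, which could explain your blanks. The window is about E2 to E4 with both components at Rosa26, so compare two or three litters with your current schedule, keeping 200 µg at E12. Include a dox-only litter, since starting too early can give labeling without 4HT. Even a good sparse regimen may leave a third of retinas blank.

Better breeding could also give you two to four times as many useful pups. Cross mice homozygous for both R26-rtTA and the reporter to TRE-CreER homozygotes. Every pup then carries one copy of each, even if TRE-CreER is also at Rosa26, provided the reporter is elsewhere. Check zygosity by qPCR or a test cross. If TRE-CreER homozygotes do poorly, hemizygous sires still give you half. Allow two generations, keep your current crosses running, and retire surplus cages as the new breeders arrive.

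The tangles may be early clones that stayed inducible, or single recombination events in dividing progenitors. Once the dox start is fixed, count traceable starbursts and tangles per retina, and lower the 4HT if labeling is crowded. If tangles persist, try 200 µg at E14 or E15, when more starbursts are postmitotic. If those are clean but too sparse, try 400 µg. If you mostly gain other cell types, stay at E12 and try 300 µg, though higher doses cost litters.

Inject at a consistent hour with fully dissolved 4HT from single-use aliquots, and check your records by sire in case one male is producing most of the blanks. Have a foster dam ready, as 4HT can interfere with delivery.

At your present rate, the remaining 58 cells would take about thirteen months. The better cross should cut that to three to seven once it's running, and earlier dox may shorten it further. If that's too slow, cross ChAT-CreER to your existing reporter and titrate a low postnatal dose. That needs only two alleles, and essentially every labeled retinal cell will be a starburst.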